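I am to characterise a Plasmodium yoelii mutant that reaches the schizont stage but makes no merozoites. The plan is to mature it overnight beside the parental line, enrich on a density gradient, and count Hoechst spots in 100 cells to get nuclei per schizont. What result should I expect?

I would be seeing DNA move apart and inferring a later event, nuclear division. Early signs flatter an outcome because they survive failures further on. Stem-cell-derived valve cells can likewise stain correctly and then lose their identity, probably driven by the factors used to make them.

Plasmodium separates chromosomes inside an intact envelope, so my mutant could score nearly normal without its last division, and I would place the arrest too late. That is only a suspicion here, borrowed from thin evidence in P. berghei.

Since several spots may share a nucleus, I'll report them as Hoechst foci and count Giemsa nuclei separately, using identical bins set from mature parental schizonts. Many foci with few nuclei would suggest a failed final division, which I'd check by imaging the envelope.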